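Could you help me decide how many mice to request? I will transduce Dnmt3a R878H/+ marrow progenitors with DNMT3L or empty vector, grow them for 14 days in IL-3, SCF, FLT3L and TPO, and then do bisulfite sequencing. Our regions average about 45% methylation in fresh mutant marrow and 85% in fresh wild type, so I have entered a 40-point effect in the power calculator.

Your heterozygotes still have some DNMT3A activity, despite the dominant-negative allele. Such cells partly remethylate over two weeks with empty vector alone, probably because cytokine culture keeps DNMT3A expression high. Your control should therefore finish above 45%, and a design built on 40 points will be underpowered.

Predict the control as C = M + f(W − M), where M and W are the fresh mutant and wild-type means and f is the fraction of the gap closed by culture. The evidence for this drift is limited, so estimate f with a 14-day empty-vector pilot. Failing that, guess 0.25 to 0.5, which puts C at 55–65%, and plan for 65%.

Even complete rescue then adds only 20 points. At the same variance, that takes about four times as many mice as your current calculation, and partial rescue takes more.

Split each donor's cells among empty vector, DNMT3L and a wild-type DNMT3A positive control. Score your existing regions in every arm, and report (treated − C)/(85 − C) using the measured day-14 control.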